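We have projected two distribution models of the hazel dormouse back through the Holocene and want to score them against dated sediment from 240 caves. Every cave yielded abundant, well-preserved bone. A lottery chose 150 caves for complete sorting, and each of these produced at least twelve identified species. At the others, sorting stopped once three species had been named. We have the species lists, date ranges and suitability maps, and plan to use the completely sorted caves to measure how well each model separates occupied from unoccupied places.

A species enters a fossil list only if it was present, preserved and identified. Recorded absences therefore mix unoccupied places with occupied places where it was missed.

Let q be the fraction of recorded absences that were occupied, and let Se and Sp be the model's true sensitivity and specificity. If misses are unrelated to the predictions, then

observed specificity = (1 − q)Sp + q(1 − Se) = Sp − q(Se + Sp − 1).

For a model better than chance, reducing q raises observed specificity, provided the same kinds of places are being tested. That condition fails when rich sites cluster in predicted-suitable areas. Dropping short lists then discards easy true negatives, and discrimination can fall.

Here, however, a lottery decided which lists would be long. The completely sorted caves are a random sample of the same places, with fewer missed dormice. Go ahead with them as planned.

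1. Fix each model's threshold on modern data, and confirm that the test fossils played no part in training.
2. Keep the 150 sorted caves, and assign each record to every time slice its dates overlap.
3. Count true positives a, false positives b, false negatives c and true negatives d. Report these with prevalence.
4. Calculate sensitivity as a/(a+c), specificity as d/(b+d), and the true skill statistic (TSS) as their sum minus one. Obtain AUC from the continuous predictions.
5. Since even complete sorting leaves some false absences, emphasise sensitivity, Sørensen, 2a/(2a+b+c), and F2, 5a/(5a+b+4c).
6. Compare both models on these same caves. Check for overprediction using modern fit, fossil TSS and AUC, and the scores earned by predicting dormice everywhere.

Apart from sampling noise, the restriction should leave sensitivity about the same and bring specificity closer to its true value.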